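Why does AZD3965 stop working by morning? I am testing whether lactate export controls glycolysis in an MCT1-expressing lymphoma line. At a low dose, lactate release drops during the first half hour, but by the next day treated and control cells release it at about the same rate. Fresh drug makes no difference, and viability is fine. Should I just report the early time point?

That point alone would probably overstate inhibition. The drug may still be working while trapped lactate steepens the outward gradient enough to restore release.

To find out, measure permeability both acutely and overnight, since another transporter isoform could also appear. Load cells with calibrated cSNARF1, equilibrate for five minutes in 30 mM lactate, then switch rapidly to lactate-free solution, keeping drug throughout. Efflux is the initial rate of rise in intracellular pH (pHi) times intrinsic buffering capacity, obtained by stepwise ammonium removal. Divide by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − bath pH).

Next, plot late output slopes from matched, strongly buffered 16-hour cultures against permeability. Steady output despite lower permeability means compensation. A proportional decline supports export limitation only at constant pHi, because even slight acidification slows glycolysis. If pHi drops, compare with untreated cells brought to the same pHi using acidic medium.

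Experience varies among labs. Pancreatic lines can compensate, breast and osteosarcoma lines may stay suppressed, and lactate itself inhibits mouse T-cell glycolysis. Check your cells with added L-lactate.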